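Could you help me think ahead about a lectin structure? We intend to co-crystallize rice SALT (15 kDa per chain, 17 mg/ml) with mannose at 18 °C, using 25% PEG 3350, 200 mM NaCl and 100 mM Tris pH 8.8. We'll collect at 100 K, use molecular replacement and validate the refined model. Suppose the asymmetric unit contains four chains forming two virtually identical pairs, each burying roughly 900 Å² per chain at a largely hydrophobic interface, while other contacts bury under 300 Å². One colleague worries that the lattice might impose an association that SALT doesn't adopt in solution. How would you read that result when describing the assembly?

Your colleague's concern comes down to what differs between the crystal and a solution of SALT. The crystal has a much higher protein concentration, PEG that favours association, a pH of 8.8 and a need to pack. All four chains share those conditions, so agreement between the pairs does not cancel their influence entirely.

Still, packing would have to explain quite a lot. The two pairs are crystallographically independent, so symmetry does not require them to match, yet they adopt the same arrangement in different surroundings. Each buries about 900 Å² per chain, roughly 12 to 15% of the surface of a protein this size and more than three times any other contact. Lattice contacts occasionally reach that area, but they are usually smaller and more polar. A large, hydrophobic, repeated interface that stands well clear of the rest is much better explained by a dimer that existed before crystallization. Association of subunits is also usual among jacalin-related lectins such as SALT.

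The conditions offer little reason to think otherwise. Moderate salt and pH 8.8 are unlikely to create a complementary hydrophobic interface, and cooling to 100 K mostly adjusts side chains and packing slightly. Mannose binds small surface sites and is unlikely to hold together a contact of this size. Concentration matters more, since 17 mg/ml is about 1.1 mM in chains and even a weak dimer could be populated there. That limits what you can say about affinity at high dilution, without undermining the assignment.

I would describe SALT as a homodimer, with two dimers in the asymmetric unit, and treat the smaller contacts as crystal packing, with no evidence for a tetramer. Give the buried area, interface composition and RMSD between dimers, and call it the probable solution assembly. SEC-MALS would provide direct confirmation, but the structure already supports that reading.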